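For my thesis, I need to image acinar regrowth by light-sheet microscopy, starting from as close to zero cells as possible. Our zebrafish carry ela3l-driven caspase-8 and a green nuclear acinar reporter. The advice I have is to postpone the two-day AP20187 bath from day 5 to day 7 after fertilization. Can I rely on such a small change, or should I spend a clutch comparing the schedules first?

Yes, you can rely on it, and you can skip the comparison. In this system, a bath on days 5–7 spares roughly one part in twenty of the acinar tissue, while the same bath on days 7–9 achieves virtually complete loss. A rare acinar cell may persist, and a few ptf1a-positive, ela3l-negative cells will remain in the pancreatic head. Put the larvae in 5 µM AP20187 on day 7, wash them on day 9, and take your baseline stacks between days 11 and 13, once clearance has had time to proceed.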